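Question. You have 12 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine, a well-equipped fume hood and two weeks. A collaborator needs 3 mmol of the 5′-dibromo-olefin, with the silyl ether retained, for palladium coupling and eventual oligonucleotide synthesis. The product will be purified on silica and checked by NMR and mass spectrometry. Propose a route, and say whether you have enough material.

Model answer. Oxidation at the wrong hydroxyl is the obvious concern, but the 3′ position is silylated and the 2′ position carries fluorine.

More important is that the route must generate an electrophile on a ring that also carries an unprotected potential partner. Whether such groups interfere can depend on the ring's shape, so a method that suits one compound may fail on a close relative.

The electrophile is the 5′-aldehyde, and the suspected partner is uracil, possibly brought closer by the C3′-endo pucker that fluorine favors. Simply detritylating, oxidizing and olefinating, as one would with thymidine, would turn most of this stock into unusable polar material.

Benzoylate N3 first, while the trityl still shields the 5′-hydroxyl. Use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. After workup, detritylate for one hour with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3 equivalents), wash with bicarbonate and chromatograph. Confirm that the imide NH signal is absent.

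Oxidize with IBX (2.5 equivalents) in acetonitrile for two hours at 85 °C, behind a shield. Chill, filter and coevaporate, then add the crude aldehyde to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dichloromethane at 0 °C. Stir for two hours at room temperature.

Expect about 35% overall, so 3 mmol requires roughly 8.6 mmol, leaving enough for a pilot. Deliver the product with its benzoyl on, since the final ammonia treatment removes it.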